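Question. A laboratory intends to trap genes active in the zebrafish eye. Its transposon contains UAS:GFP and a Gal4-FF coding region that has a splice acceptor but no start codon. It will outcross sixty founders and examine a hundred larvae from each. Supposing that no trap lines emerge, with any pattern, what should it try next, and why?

Model answer. Detection here rests on a weakened protein, expressed at endogenous levels and encumbered by a fusion partner. A system with so little margin may miss most true events, so enlarging the search is an unreliable cure.

Gal4-FF fusions probably activate the reporter too weakly to be seen, although this is inferred from one backbone. The laboratory could be throwing away trapped larvae while blaming bad luck.

It should rebuild with Gal4-VP16, the proper default, whose fusion lines show no overt toxicity. Both vectors should then be injected at 25 pg, with and without 25 pg of transposase mRNA, and imaged identically at three days. With transposase, a sound vector labels cells in nearly all embryos, and 20–30% brightly or widely. A dimmer vector should be abandoned, and founders raised from the brightest Gal4-VP16 embryos.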